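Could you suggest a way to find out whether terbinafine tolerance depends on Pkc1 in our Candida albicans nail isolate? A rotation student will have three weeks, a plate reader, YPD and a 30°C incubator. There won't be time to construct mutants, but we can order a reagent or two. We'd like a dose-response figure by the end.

Without mutants you'll be blocking the kinase chemically, so your tool will sit in the same broth as the drug under study. Any such tool can undercut its companion, leaving cells looking no more sensitive even when the target matters.

Here the tempting purchase is cercosporamide, which is relatively selective and works with fluconazole and fenpropimorph. Terbinafine attacks the same sterol pathway, yet with it cercosporamide can give a false negative, and reportedly makes hypersensitive mutants resistant. Inactivation is the suggested, unproven explanation. Your student could end up with overlapping curves and the wrong conclusion.

Order staurosporine. In the first week, test it alone in doublings from roughly 5 to 1,000 ng/mL, keeping the highest dose that allows about 90% of normal growth. Next, run terbinafine gradients with and without that dose, including concentrations that alone inhibit growth by less than half. Read OD600 at 48 hours, subtract blanks, and normalise each curve to its own terbinafine-free well. If staurosporine lowers the concentration needed for 80% inhibition, caption the figure as supporting Pkc1 involvement, since it also hits other kinases.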